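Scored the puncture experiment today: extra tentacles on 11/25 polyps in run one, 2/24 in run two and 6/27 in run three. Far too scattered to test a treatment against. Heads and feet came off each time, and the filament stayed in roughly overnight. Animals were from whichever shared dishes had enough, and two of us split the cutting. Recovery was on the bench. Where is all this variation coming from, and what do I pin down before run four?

My best bet is the shared dishes, if they hold different strains. Basel and 105 form ectopic heads after this injury, whereas AEP, the parent of most transgenic lines, can give essentially none, so a changing mix could produce your scatter. Feeding may differ too. Start your own culture of Basel or 105, feed it regularly for two weeks, and use similar-sized, budless polyps starved for 24 hours.

Next is how long the filament really stayed in. Ectopic growth increases with prolonged injury, and "overnight" can vary by hours, especially if polyps slip off early. Fix it at 12 hours, stagger removal to match insertion, and score only animals still threaded.

Then there is the cutting. Leftover head tissue inhibits new heads, and puncture height and size matter too. Agree on cuts just below the tentacle ring and above the peduncle, then thread immediately at mid-column with one filament gauge. Move recovery to an 18 °C incubator, and score blind on day five.

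The quickest check is to find out each dish's strain and split your existing scores by dish, operator and removal time, if your notes allow. Some scatter is just sampling: at your pooled 25%, groups of 25 will routinely give three to ten positives, though your spread is a little wider than chance comfortably explains.

For run four, each cut 25 animals randomised from one pool. If you differ markedly, have one person do all the surgery. If runs still wander, you can test a treatment anyway by including controls every time and analysing with run as a block. Detecting a halving from 25% takes about 150 animals per arm in total, but recalculate from your single-strain rate.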